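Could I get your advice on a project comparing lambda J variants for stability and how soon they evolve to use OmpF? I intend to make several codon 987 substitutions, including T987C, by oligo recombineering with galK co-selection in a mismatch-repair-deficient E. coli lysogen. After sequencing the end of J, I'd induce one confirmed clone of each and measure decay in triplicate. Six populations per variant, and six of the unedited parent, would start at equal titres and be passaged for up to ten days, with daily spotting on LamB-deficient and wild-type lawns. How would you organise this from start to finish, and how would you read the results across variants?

If this experiment ranked the variants wrongly despite clean controls, the likeliest blind spot would be the single founding clone. A mutation acquired outside the sequenced region in the repair-deficient host would be shared by all three decay assays and all six populations, and could be credited to T987C.

Roughly, a few times 10⁻⁸ mutations per base per generation, across 48.5 kb and 50 to 100 generations, gives 0.1 to 0.2 extra mutations per prophage. An occasional passenger across the panel is therefore plausible. To change the conclusion, however, it must substantially alter stability, growth or access to OmpF. Most would not, and the main host-range determinants lie in the sequenced end of J. The risk for any one variant is probably a few percent or less. Host chromosomal mutations stay behind at induction, so the phage does not inherit the mutator phenotype.

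The design is sound, provided the parent is close enough to OmpF use to evolve it within ten days. Edit, confirm J, and induce all lysogens in parallel, freezing founder stocks and checking that none already plaques on the LamB-deficient lawn. Measure decay from fresh lysates in the passage medium and at the passage temperature, fitting log titre against time. Start the populations at equal, freshly measured titres on the same repair-proficient host, transfer identically, and freeze daily samples. Record the first day of plaques on the LamB-deficient lawn, using the wild-type lawn to distinguish failure to evolve from extinction. Confirm positives on a host lacking both LamB and OmpF, where they should fail, and sequence their J genes.

Finally, plot each variant's decay rate against the fraction of populations gaining OmpF use and their timing, treating surviving negatives as censored at day ten. Earlier gains among faster-decaying variants would support a stability–evolvability trade-off, although very unstable variants may die out first. Differences, including that of T987C, can reasonably be attributed to codon 987.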